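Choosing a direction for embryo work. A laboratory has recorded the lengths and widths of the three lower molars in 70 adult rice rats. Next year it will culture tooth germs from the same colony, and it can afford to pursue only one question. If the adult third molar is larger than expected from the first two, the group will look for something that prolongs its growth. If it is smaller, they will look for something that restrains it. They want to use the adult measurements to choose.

The choice assumes that the tooth departs from expectation in a single direction, so check that first. The inhibitory cascade predicts M3 = 2M2 − M1, but the same third molars can exceed this prediction in length and fall short of it in area. Area includes width, which may change differently along the row. Neither measure is established as better, and picking one could commit a year's work to an arbitrary choice.

For each animal, calculate D = (M3 − 2M2 + M1)/M1 twice, once from lengths and once from length × width. Bootstrap the animals to obtain a 95% interval for each mean.

If both intervals lie above zero, there is an excess to investigate. If both lie below zero, there is a shortfall. Otherwise, state each result with its measure, and examine the width ratios M2/M1 and M3/M1 before designing the cultures. A long but narrow tooth may call for a question about crown shape. Reversal is documented in only one species, so let this comparison show whether it occurs in the colony.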